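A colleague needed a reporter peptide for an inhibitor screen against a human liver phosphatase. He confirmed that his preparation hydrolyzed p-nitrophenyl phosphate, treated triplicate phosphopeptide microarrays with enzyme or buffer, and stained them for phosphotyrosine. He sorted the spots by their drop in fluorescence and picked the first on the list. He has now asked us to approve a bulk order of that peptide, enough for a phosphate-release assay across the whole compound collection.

The order should wait. His screen needs a peptide that turns over, and his ranking could equally favor one that holds the enzyme so tightly that the antibody cannot get in. A contaminant could also lower staining. Neither agreement among triplicates nor activity on a generic substrate separates these explanations.

The deciding experiment needs only a small purchase. He should obtain several leading peptides in soluble form, plus a randomly selected non-hit and an established substrate. He should quench reactions at a series of times with 1% trifluoroacetic acid and quantify the phosphorylated and dephosphorylated forms by HPLC. Product should accumulate from a usable reporter and from the positive control, with none from the non-hit.

To learn whether the ranking can be trusted, he should rerun the arrays with buffer, enzyme, and a matched concentration of catalytic mutant, scoring well-stained spots as 1 − (treated signal / buffer signal). Spots that also fade with the mutant deserve a closer look before rejection, because a cysteine mutant may capture authentic substrates. Adding 100 µM orthovanadate should protect the signal, as should 600 µM soluble phosphopeptide in a separate run. Either can also prevent binding, so protection alone settles little.

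Binding needs its own tests. An antibody to the phosphatase will reveal protein left on the hits. Further treated and buffer slides should receive 6 M urea for 20 minutes, 3 M urea for 20 minutes, and water washes before phosphotyrosine staining. Recovery points to masking, while continued loss supports chemical change.

He should then choose among confirmed peptides by fitting initial rates to v = kcat[E][S]/(KM + [S]) over concentrations spanning KM. If the best kcat/KM falls far below those of related phosphatases, a non-protein substrate suggested by structural similarity may serve better. Meanwhile, his records should describe the peptide as a candidate showing reduced antibody signal.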